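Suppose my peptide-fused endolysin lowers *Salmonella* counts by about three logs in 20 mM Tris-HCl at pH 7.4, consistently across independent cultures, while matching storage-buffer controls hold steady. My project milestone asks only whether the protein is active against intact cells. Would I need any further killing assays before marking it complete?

No. Extra buffers and pH values earn their place when a candidate appears inactive and you are about to discard it. Tris at pH 7.4 is known to mask the activity of one fusion against one *Salmonella* strain.

In your scenario, the protein already kills reproducibly in that buffer with healthy controls, so there is no false negative to rescue. Report the log reduction relative to the controls, together with the strain, dose, buffer, temperature and exposure time. Call the protein active under those conditions and mark the milestone complete.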